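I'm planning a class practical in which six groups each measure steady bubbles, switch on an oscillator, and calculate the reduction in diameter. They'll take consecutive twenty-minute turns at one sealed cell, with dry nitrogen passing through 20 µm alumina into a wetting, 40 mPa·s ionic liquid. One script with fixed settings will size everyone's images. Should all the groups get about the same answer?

Best answer: Students' differing judgement of bubble edges won't matter, since the script does the sizing. Look instead at the handover, where one person's "before" is the previous person's "after". When an intervention wears off slowly, only the first user sees the apparatus untouched.

Your first group gets a true steady baseline. The other five get a recently oscillated diffuser, whose pores have probably been narrowed by liquid drawn in on the reverse strokes. Expect one large reduction followed by five smaller ones. The class may well discard the only valid result as an outlier.

In a viscous, wetting liquid, steady bubbles run about 25–45% smaller after oscillation. The duration is poorly established, being somewhere from half an hour to whenever the diffuser is next dried, so a short break won't help.

Run the practical in two rounds. Prepare a clean, dry diffuser, and test the oscillator only with the cell isolated, with no opening demonstration through the liquid. After steady bubbling stabilizes, have all six groups record their baselines. Then switch once, match the mean outlet flow, wait for size to settle, and bring everyone back for the oscillatory images.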